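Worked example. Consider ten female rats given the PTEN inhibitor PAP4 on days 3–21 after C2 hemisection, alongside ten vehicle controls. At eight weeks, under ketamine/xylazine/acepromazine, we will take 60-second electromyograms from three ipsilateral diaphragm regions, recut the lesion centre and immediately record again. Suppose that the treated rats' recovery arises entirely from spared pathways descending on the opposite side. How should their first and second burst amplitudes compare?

I start with what the second cut would actually sever. If recovery depends entirely on axons descending on the intact side and crossing below C2 to reach the phrenic motor neurons at about C3 to C5, then a cut through the old lesion passes through scar and misses the working pathway.

Could spinal shock still silence those neurons, given that the recording follows immediately? Shock comes mainly from the abrupt withdrawal of descending drive. Here, the ipsilateral drive was removed eight weeks earlier and, by assumption, nothing functional has grown back through the lesion, so there is little left to withdraw. Local depolarization or bleeding could cause some disturbance, but to mimic the loss of regenerated axons it would have to remove most of the recovered activity from a motor pool a segment or more away. That seems unlikely with a cut confined to the scar.

I also wonder about the blade straying across the midline, or anaesthetic depth shifting between recordings, since crossed phrenic activity is sensitive to respiratory drive. The short interval limits drift, and substantial damage or respiratory depression should show in the breathing pattern or the opposite hemidiaphragm.

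I therefore expect the treated rats' second burst amplitudes to be about the same as their first in all three regions, with their advantage over vehicle controls preserved. A selective fall to vehicle levels would instead point to axons crossing the lesion.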